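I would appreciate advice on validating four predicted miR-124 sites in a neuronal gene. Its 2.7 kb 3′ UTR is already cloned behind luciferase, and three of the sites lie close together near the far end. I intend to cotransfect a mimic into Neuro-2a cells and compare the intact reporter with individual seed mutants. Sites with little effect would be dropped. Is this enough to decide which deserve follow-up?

Check the reporter before dropping anything. With shRNAs against HIV-1 Gag, Pol and Env in transiently transfected HEK293 cells, most hairpins repress GFP less when their targets lie in 1.5–3 kb inserts than in short fragments. That may not carry over to microRNAs in Neuro-2a cells, but a similar loss could hide a modest effect.

Clone about 500 bp covering your three clustered sites directly after the luciferase stop codon. Run it beside the full UTR in three transfections, with empty-vector and non-targeting mimic controls and an untargeted second luciferase. Calculate repression against each reporter's own control. Normalisation alone would not reveal a length penalty.

If the fragment gives more repression than replicate variation explains, test all four sites in 425–650 bp fragments, each paired with its seed mutant. If it does not, continue with the full UTR.

A fragment shows that a site can respond, whereas your biological question concerns the whole message. Measure the endogenous transcript and protein after adding or inhibiting miR-124, and keep borderline sites on your list until those results are in.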